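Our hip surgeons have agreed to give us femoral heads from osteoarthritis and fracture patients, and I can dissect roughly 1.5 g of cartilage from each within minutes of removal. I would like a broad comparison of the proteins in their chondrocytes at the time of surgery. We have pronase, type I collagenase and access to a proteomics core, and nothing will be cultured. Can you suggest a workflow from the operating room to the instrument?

Since you will culture nothing, preserve the cells while they are still in the cartilage. Left alive through digestion, they substantially change several percent of their proteins. Speed and translation inhibitors are an incomplete remedy, as neither stops signaling or proteolysis.

Soak the fragments promptly in 0.1% paraformaldehyde for 2 hours at 4°C, and wash with PBS. Avoid histology strength, which may crosslink too heavily for good recovery.

Make up both enzymes at 0.1% in high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. Use pronase for 1 hour, then collagenase overnight with agitation, each at 37°C. Filter (100 µm), centrifuge (300 × g, 5 minutes), wash away all serum and snap-freeze for storage at −80°C.

Ask the core for 5% SDS lysis, S-Trap trypsin digestion (1:10 by weight, 2 hours, 47°C) and data-independent acquisition. Expect close to 7,000 proteins despite the fixative.

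On your first few hips, confirm that HMOX1 is far lower than in matched cells fixed after release. Interpret surface proteins cautiously, because the enzymes may still clip them.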